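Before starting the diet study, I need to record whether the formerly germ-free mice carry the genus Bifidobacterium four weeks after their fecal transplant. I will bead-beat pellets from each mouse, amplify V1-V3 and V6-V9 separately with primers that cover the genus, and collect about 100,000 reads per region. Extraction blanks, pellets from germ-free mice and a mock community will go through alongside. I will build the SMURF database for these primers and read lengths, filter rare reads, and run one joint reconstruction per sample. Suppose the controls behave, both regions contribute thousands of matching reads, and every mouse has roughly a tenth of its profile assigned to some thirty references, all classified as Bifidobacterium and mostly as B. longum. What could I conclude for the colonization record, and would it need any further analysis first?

A tenth of the profile in every mouse is a large signal, and any false source would have to be large enough to explain it. Reagent contamination matters most when samples contain little DNA, whereas pellets from transplanted mice are rich in bacteria. Clean blanks and germ-free pellets also argue against DNA from the kits or diet, and against substantial spillover between samples. Index misassignment would produce only traces.

Could I be detecting leftovers from the transplant? Material passes through a mouse gut in hours. Even with coprophagy, cells that never multiplied would be diluted far below this level in four weeks. Incomplete lysis of these tough cells would lower their share, and filtering rare reads would not create an abundant genus. Primer bias and differences in 16S copy number could distort the percentage, but my record concerns presence.

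The thirty references need more care in interpretation. SMURF looks for a mixture of database sequences that explains the reads across regions. Close relatives can be nearly identical over the sequenced stretches, so one population may have its abundance spread among many references. I therefore cannot count them as thirty strains, and the B. longum label is less secure than the genus. Yet every one of those references is a Bifidobacterium, so shifting reads among them leaves the genus total unchanged. For the genus itself to be wrong, thousands of reads from each of two separately amplified regions would have to be misassigned in the same direction, despite a database built for these primers and a mock community that came out correctly. That is very implausible.

Culture or species-specific PCR would answer finer questions, but neither is likely to change this entry. With high confidence and no further analysis, I would record that all the mice carried Bifidobacterium at four weeks, at roughly ten percent of the reconstructed fecal 16S profile, and start the diet study.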